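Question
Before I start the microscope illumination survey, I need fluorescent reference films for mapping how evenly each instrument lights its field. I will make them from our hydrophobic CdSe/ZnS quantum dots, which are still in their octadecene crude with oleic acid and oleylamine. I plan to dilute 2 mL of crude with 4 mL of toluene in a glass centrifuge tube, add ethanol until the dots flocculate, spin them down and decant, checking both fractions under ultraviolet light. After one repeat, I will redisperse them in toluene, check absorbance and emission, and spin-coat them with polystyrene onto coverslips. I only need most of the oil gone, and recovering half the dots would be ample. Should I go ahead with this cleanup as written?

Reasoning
This cleanup relies on ethanol bringing the dots down as a solid that will redisperse, while leaving most of the oil in solution. That has not been measured for this batch, so the question is how it could fail and whether failure would go unnoticed.

Octadecene mixes poorly with very polar alcohols, and the dots could collect in an oily lower layer instead of a pellet. Oil carried into the polystyrene might then form droplets that mimic uneven lighting. However, ethanol is more forgiving than methanol, two volumes of toluene act as a cosolvent, and the precipitation is repeated. An oily layer would also be visible on decanting. Ordinary flocculation is much the likelier outcome.

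Ethanol could instead strip enough surface ligand to dim or aggregate the dots. That is a known risk of repeated alcohol washing, but two rounds stopped at flocculation are mild, and the ZnS shell makes emission less sensitive to the surface. Serious damage would appear as poor redispersion, a scattering baseline in the absorbance spectrum or weak emission, all of which the plan would reveal. A modest, uniform loss of brightness would not change a relative illumination map.

Incomplete precipitation matters even less. Both fractions will be inspected under ultraviolet light, so dots left in the supernatant will be seen, and half the material is enough. Some residual oleate or precursor may accompany the pellet, but the application does not demand chemical purity, and further washing would trade that small benefit for more ligand loss.

Finally, the films could vary in thickness, or the dots could cluster as the polystyrene dries. These are real possibilities in making a reference film, but they depend mainly on coating conditions and compatibility with the polymer. A more elaborate purification would not prevent them, so they give no reason to alter this step.

The procedure is very likely to deliver enough sufficiently clean dots, and its plausible failures are covered by the checks already included. The cleanup should go ahead as written.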